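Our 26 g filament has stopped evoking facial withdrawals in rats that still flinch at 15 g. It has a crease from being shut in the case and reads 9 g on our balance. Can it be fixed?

No, it needs replacing. A crease permanently weakens the nylon, so it buckles at that point under much less load. At 9 g it is delivering less than your 15 g filament, which explains why the rats ignore it. Straightening or warming may improve its looks but won't give a dependable force, and trimming changes both the force and the tip.

- Order a single replacement from the same range, so the tip diameter matches. Ask whether the supplier sells individual filaments, and get a spare if you use this one often.
- Check the new one and the rest of the set on the balance, since neighbours may have been caught too. Press vertically until each bows, average about five readings and log the result.
- Until it arrives, borrow a 26 g filament and verify it. Otherwise, stop at 15 g and record nonresponders as above 15 g, bearing in mind that changing the cutoff mid-study affects comparisons.
- Flag every session since the filament was last known to be good. Ascending thresholds reached at 15 g or below still stand, but failures to respond at 26 g only tell you that the threshold was above 15 g. Up-down sequences that included it are suspect, so repeat them where the time point allows.

Take the damaged one out of the case now so nobody uses it, and make sure the fibres are folded or seated clear of the lid before closing.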